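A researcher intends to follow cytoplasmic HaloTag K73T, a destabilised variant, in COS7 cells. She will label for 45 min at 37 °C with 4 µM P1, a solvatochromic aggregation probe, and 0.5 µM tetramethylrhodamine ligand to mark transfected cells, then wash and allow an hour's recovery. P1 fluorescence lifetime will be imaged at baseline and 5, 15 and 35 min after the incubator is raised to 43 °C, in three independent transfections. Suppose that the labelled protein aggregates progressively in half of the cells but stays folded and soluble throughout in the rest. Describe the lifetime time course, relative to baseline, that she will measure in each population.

I'll begin with what P1 senses. On folded HaloTag it is relatively exposed to water, which favours nonradiative decay. Misfolding and aggregation put it in less polar, more restrictive surroundings, so its lifetime should lengthen. Each pixel mixes both states, so the average should rise as more protein aggregates.

Could heating alone lengthen the lifetime and mimic this? Warming generally speeds nonradiative decay and lowers viscosity, both of which shorten lifetimes. Water's dielectric constant falls by only about 3% over six degrees, which is tiny compared with burial in an aggregate. Other proteins may aggregate during heat shock, but P1 is covalently tethered to HaloTag, and washing and recovery should remove most free probe that could enter them. I therefore don't expect an appreciable false rise where the reporter stays folded and soluble.

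I also wonder about energy transfer to tetramethylrhodamine, which could shorten P1's lifetime as proteins pack together. Each HaloTag carries only one ligand, so transfer needs a neighbour within roughly 5 nm and is negligible for soluble protein. Rhodamine is one ninth of the ligand supplied, although its fast labelling could give it a larger share of sites. That could matter in dense, nearly pure reporter aggregates, but heat-induced aggregates also contain chaperones and other unlabelled proteins that separate the dyes. I think a reduced rise is likelier than a reversal, and a P1-only sample would measure any reduction.

I expect the aggregating cells to show a progressively longer lifetime, with little change at 5 minutes while the dish is still warming, a clearer increase at 15 minutes and the largest at 35 minutes, especially in puncta. The cells whose protein stays folded should remain near baseline, perhaps dipping slightly as they warm and then levelling off. The two populations should separate increasingly over time.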